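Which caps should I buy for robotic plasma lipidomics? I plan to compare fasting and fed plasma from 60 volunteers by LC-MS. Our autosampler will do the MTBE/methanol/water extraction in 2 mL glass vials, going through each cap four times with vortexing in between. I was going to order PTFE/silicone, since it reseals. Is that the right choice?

Buy unbacked PTFE discs. Used this way, PTFE/silicone releases intense polysiloxane contamination, which discs cut more than 100-fold.

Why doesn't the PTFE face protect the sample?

Punctures fracture it and expose silicone, though that evidence is only descriptive. MTBE may wash the exposed silicone, or siloxanes may travel from the edges or on the needle. Removing silicone helps regardless.

Discs don't reseal, so check evaporation by weighing. Run both closures as full-procedure blanks, and if discs sharply lower the peaks spaced 74.019 Da apart, adopt them with a conical side-port needle to avoid coring.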